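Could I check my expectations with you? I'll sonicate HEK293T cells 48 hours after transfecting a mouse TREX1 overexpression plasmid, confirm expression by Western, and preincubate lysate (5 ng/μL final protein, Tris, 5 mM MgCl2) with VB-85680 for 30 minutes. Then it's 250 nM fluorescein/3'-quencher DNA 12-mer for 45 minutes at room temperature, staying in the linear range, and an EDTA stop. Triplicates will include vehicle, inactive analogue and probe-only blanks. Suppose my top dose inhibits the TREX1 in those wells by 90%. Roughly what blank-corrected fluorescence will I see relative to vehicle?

Let's follow the signal from the lysate to the reader. Sonication releases overexpressed TREX1 along with the cells' own nucleases, and all are diluted together to 5 ng/μL. If TREX1 is roughly 0.1–1% of the protein, you have about 0.15–1.5 nM enzyme, a substantial amount for such an active exonuclease. The probe then either stays intact and quenched or is cut, separating fluorescein from the quencher. Further digestion does not remove the fluorescein, and there is little protein or cellular DNA to sequester the probe.

The main alternative route is cleavage by host nucleases, which your probe-only blank would not subtract. If they supply a fraction f of the vehicle signal and resist the compound, the remaining signal will be 0.1 + 0.9f. A 5% contribution gives about 15%, and it would take over 20% to raise the reading to 30%. With strong overexpression, very dilute lysate and magnesium conditions that suit TREX1, I would expect a contribution of a few percent at most. HEK293T cells have little endogenous TREX1, and acidic or calcium-dependent nucleases are poorly served by this buffer. Mock-transfected lysate would measure that floor if you want it precisely.

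At the final step, EDTA stops magnesium-dependent cleavage equally in all wells, and the blank removes fluorescence from incompletely quenched probe. Because you are staying in the linear range, the vehicle wells will not run out of substrate and let the inhibited wells catch up. Product, and therefore corrected fluorescence, should remain proportional to activity.

You should see about 10% of the vehicle's blank-corrected fluorescence, perhaps 10–15% allowing for a little host activity, with the inactive analogue close to 100%.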